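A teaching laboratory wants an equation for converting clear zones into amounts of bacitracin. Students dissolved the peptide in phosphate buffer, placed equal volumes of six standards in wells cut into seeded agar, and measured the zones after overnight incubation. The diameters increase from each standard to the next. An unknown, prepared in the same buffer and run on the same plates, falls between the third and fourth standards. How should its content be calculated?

Treat the well as a narrow source releasing mass M into agar of depth h. With diffusion coefficient D, the concentration at distance r and time t is

C = [M/(4πDht)] exp(−r²/(4Dt)).

Suppose the zone edge is fixed at time T, where C equals an inhibitory threshold C*. Solving gives

r² = 4DT ln M − 4DT ln(4πDhTC*).

Squared distance therefore rises linearly with log dose. For real wells, the usual approximation is w² = a + b ln M, where w is the clear width beyond the rim.

This derivation assumes that loading more supplies proportionally more active, diffusing compound. Hydrophobic peptides applied in organic solvent can depart from its prediction, even losing their zones at high doses, and then both ends of the active range need mapping. Here, however, the bacitracin is dissolved in aqueous buffer and every larger standard gives a larger zone, so the ordinary calibration applies.

Fit a and b to the standards, check the residuals, and calculate the unknown as M = exp((w² − a)/b).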